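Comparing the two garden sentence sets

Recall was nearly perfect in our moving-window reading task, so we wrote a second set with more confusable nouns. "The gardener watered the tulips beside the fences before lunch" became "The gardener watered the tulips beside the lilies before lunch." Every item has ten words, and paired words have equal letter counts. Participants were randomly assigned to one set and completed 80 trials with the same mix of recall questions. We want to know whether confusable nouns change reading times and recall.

1. Compare the lengths of the two sets first. When recall is made harder by adding words, the unchanged words can be read roughly 25% faster, including those ahead of the addition, so the shorter version makes a misleading baseline. Here both sets have ten words per item and identical masks. That problem does not arise, and the ordinary comparison between groups is right.

2. Use the original-noun group as the baseline. Assignment was random, and trial counts and questions were the same, so no further control group is needed.

3. Apply the lab's usual exclusion rules to both groups alike, so that cleaning does not create a difference. Define the region of interest as the replaced noun and the next word, because processing costs often spill over. Examine the last word separately, as it carries end-of-sentence wrap-up.

4. Code the original set as −0.5 and the confusable set as +0.5, and standardize trial number. Fit `log(RT) ~ set * trial + (1 | participant) + (1 | item)`, adding the random slopes that the data support. This allows for differences among readers and sentences, and estimates the set effect at the middle of the session.

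5. Convert the set coefficient b into a percentage with 100 × (exp(b) − 1), and convert its confidence limits in the same way. Do not residualize times within participants beforehand. Each person saw one set, so doing that would remove the group difference.

6. Fit `correct ~ set * trial + (1 | participant) + (1 | item)` as a logistic mixed model. This tests whether the new nouns lowered recall and helps to interpret any acceleration over the session. Faster reading with improving recall suggests learning, whereas faster reading with worsening recall suggests disengagement.

7. Report the differences in time and accuracy as effects of the noun substitution. No adjustment for sentence length is called for.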